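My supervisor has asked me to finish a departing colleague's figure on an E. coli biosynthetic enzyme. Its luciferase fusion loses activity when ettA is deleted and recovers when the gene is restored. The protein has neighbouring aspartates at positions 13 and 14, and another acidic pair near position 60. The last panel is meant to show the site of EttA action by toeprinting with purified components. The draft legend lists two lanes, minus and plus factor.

The aspartates at 13 and 14 stand out, because EttA dependence is strongest within the first 20 residues and fades by about 30. An acidic chain that short may loosen the ribosome enough for it to leave the message. Both planned lanes could then be empty at the very place I want to show.

I will expand the panel to six lanes. The native template and a double-asparagine version will each get buffer, active EttA or EttA-EQ2, initially at 5 µM protein. The mutant enters an empty E site and cannot hydrolyse ATP to exit. It will catch some ribosomes on the start codon, but others can travel on and be caught at the motif. If none do, I will reduce its concentration. I also need retapamulin markers, no-ribosome controls and ladders.

I will believe an internal EQ2 band only if the asparagine version lacks it with EQ2 too. Counting 15–16 nucleotides upstream gives its P site. There is little precedent to lean on, so I will check single mutants in the luciferase fusion. My legend must not claim drop-off, which capture alone cannot establish.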